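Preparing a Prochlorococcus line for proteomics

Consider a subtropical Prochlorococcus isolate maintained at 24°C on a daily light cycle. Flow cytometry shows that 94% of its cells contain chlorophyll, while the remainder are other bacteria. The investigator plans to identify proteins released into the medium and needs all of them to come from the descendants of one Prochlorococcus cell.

Picking colonies from pour plates is customary, but they often remain contaminated, probably because bacteria swim through the gel. Liquid dilution, meanwhile, deprives Prochlorococcus of partners it often needs. Instead, seed 0.3% agarose with 100,000 living helper bacteria per mL and overlay a 0.2 µm membrane, which passes chemicals but blocks cells. Apply 10 µL drops holding about one cell each, and dry them completely so that contaminants cannot travel. Roughly one colony per cell applied supports clonality. Screen the colonies for purity, since some strains resist this treatment.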